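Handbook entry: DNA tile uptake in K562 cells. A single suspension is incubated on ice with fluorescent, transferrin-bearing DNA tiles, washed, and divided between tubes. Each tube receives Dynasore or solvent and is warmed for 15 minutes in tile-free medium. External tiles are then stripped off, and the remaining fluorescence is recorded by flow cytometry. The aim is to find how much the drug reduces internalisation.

Most people would simply compare internal fluorescence between tubes, and here that is right.

1. Confirm the order of additions. A drug given before attachment can reduce binding and exaggerate an entry block. These tiles were bound before the suspension was divided, so every tube started equally loaded.
2. Subtract the reading of a stripped sample kept on ice, because autofluorescence and leftover external tiles are not uptake.
3. Report percentage inhibition as 100 × (1 − drug/solvent), using the subtracted readings. Equal starting loads need no binding correction.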